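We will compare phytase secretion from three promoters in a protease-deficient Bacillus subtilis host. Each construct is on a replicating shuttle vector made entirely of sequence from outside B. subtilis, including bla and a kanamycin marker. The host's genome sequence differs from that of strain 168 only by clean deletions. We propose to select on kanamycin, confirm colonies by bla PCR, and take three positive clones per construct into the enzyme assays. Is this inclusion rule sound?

The usual first choice is to accept resistant colonies that give the expected PCR band, and that is appropriate for this study.

The rule breaks down when a host built by plasmid integration retains E. coli vector DNA around a chromosomal marker. Backbone primers can then amplify the host itself, and a vector sharing that DNA may recombine into the chromosome, leaving resistant cells without free plasmid. Our host's sequence shows only deletions. It has no bla to amplify, and the constructs bring no B. subtilis DNA of their own.

Each PCR run will include purified vector, a water blank and untransformed cells as routine controls. A run will count if the vector gives the expected product and the other two give none. A clone will qualify if it grows after restreaking on kanamycin and gives a band of the same size as the vector control.

Plasmid recovery and restriction mapping will not be required for inclusion. We will bank the first three qualifying clones per construct and proceed to the phytase assays as proposed.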